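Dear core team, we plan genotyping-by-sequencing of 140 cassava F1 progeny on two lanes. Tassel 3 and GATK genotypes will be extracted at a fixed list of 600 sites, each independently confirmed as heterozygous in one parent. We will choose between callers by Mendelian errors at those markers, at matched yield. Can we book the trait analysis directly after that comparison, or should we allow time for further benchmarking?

Dear colleague,

Judging a method only on real positives can hide what it invents from a large, uneventful background. In brain imaging, for instance, existing nerve terminals that merely shift between daily pictures get counted as newly formed.

For SNP callers, that background consists of monomorphic sites. There, Tassel 3 at genotype quality ≥99 can produce around thirty times more false SNPs than GATK at ≥20. Discovery projects therefore need errors counted in every Mendelian class, assigned by heterozygosity and allele frequency.

Your list, however, contains no monomorphic sites. Each has a confirmed heterozygous parent, so it should segregate, and nothing outside the list can become a marker. Your comparison already covers your whole output. Run it as proposed, and book the trait analysis straight afterwards.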